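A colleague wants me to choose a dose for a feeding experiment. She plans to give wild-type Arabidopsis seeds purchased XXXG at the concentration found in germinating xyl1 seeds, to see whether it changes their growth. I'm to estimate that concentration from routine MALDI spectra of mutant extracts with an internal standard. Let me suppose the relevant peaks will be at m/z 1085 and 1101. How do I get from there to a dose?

The natural move is to total both peaks as sodium and potassium adducts and scale to the internal standard. But extracts of these seeds contain oxidized XXXG, whose sodium adduct is indistinguishable from XXXG plus potassium at this resolution. I could end up prescribing one compound from another's signal.

I need separate measurements. I'll extract without glycanase at a final 70% ethanol and use size-exclusion LC (50 mM ammonium formate, 0.1% formic acid) with high-resolution negative-mode MS. The unmodified sugar is at 1061.341. The oxidized one is at 1077.336, and I'll verify it by the 941 fragment, a loss of 136 Da rather than 120.

Their ratio won't give molar shares, as the oxidized form may respond much more strongly. Her purchased XXXG can calibrate 1061, though that weak signal may yield only an upper limit. And since the oxygen might arrive during extraction, the extract could understate the seed's unmodified XXXG.

I'll include wild-type tissue spiked before grinding, and give her a dose series guided by the calibrated 1061 result.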